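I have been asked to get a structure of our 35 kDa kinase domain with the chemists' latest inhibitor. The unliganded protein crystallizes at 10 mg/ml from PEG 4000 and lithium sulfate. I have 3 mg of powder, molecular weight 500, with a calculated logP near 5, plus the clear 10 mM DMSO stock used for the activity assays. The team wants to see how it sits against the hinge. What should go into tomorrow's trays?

The assay stock is tempting, but its clarity only tells me about solubility in DMSO. My drops will ask this greasy compound to stay near 0.9 mM in salty water, where it could precipitate heavily enough to stop crystals growing. I should therefore try a second vehicle alongside it.

I will dissolve 1 mg of powder in 200 µl of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0, which makes 10 mM. The surfactant probably holds the compound in micelles after dilution. Each drop gets 1 µl of protein and 1 µl of reservoir, followed by 0.2 µl of one stock or the other.

Both solvents need controls. Precipitate in a protein-free drop would implicate the compound, while precipitate in a compound-free drop would implicate the protein's tolerance of the vehicle or reservoir. These matter because the recipe rests on a single protein and ligand pair.

If DMSO fails, I will switch vehicles before cutting the dose, which could cost occupancy. I will claim a complex only after seeing omit density.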